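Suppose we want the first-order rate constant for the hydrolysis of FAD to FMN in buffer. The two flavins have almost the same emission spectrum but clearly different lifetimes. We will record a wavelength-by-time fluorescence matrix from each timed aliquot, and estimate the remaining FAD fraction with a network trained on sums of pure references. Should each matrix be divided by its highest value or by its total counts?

The rate constant is minus the slope of ln(FAD fraction) against time, so errors in small late fractions matter greatly.

An ideal mixture gives S(λ,t) = Σ cᵢRᵢ(λ,t), where Rᵢ is a background-corrected reference divided by its concentration. Suppose a real aliquot gives M(λ,t) = a(λ)S(λ,t), with a(λ) a channel-dependent mismatch. Either proposed divisor is a single number, so the variation in a(λ) survives. Dividing each channel by its own peak gives

M(λ,t)/maxₜ M(λ,t) = S(λ,t)/maxₜ S(λ,t).

The multiplier cancels. Distorted decays remain distorted, and dim channels have their noise magnified. Therefore sum the references first, drop dim channels, and scale each remaining decay to 1, processing aliquots identically.

The algebra does not prove that such mismatches cause real failures. Whole-matrix scaling can hide a minor component despite excellent synthetic scores, but that failure and this remedy are known only in aqueous, elastin-rich flavin mixtures on one spectrometer.

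Compare both scalings, with and without dim channels, on three to five known blends spanning FAD-rich to FAD-poor, then confirm on a fresh blend. Fit the rate from per-channel fractions unless whole-matrix scaling proves accurate throughout.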